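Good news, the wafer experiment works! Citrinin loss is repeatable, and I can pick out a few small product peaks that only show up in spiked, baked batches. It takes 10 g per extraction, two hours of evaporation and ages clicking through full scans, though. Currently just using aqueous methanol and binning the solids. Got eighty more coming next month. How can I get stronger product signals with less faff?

I'd move to targeted MRM, assuming you have a triple quadrupole, as it should improve sensitivity and end most of the clicking. Take product ion spectra from your strongest extract, choose two transitions per product, optimise collision energies and batch the integration. On a high-resolution instrument, use a target list with automatic extracted ion chromatograms.

Then try 1 to 2 g of finely ground wafer in 4 to 8 mL of your aqueous methanol. Shake for 30 minutes, spin, dilute an aliquot with water and inject. If that's too weak, evaporate just 1 mL portions in parallel, or dilute to below 10% methanol, acidify and concentrate on polymeric SPE. Check the flow-through, as products may behave differently from citrinin. A more heavily spiked wafer makes tuning much easier.

Start freezing the solids, too. Citrinin can bind to protein and carbohydrate during heating, so you may be binning some of your products. Digest a few washed pellets with α-amylase and then protease overnight, alongside buffer-only and unspiked baked controls, and run these in full scan. Starch binding involves loss of both water and CO₂, so target [M+H]⁺ 369.154 and 531.207 (one and two glucose units). Weak signals may need MRM. For tuning, heat 200 µg citrinin with 100 mg starch at 140 °C for an hour, then digest with amylase. Use real starch, as the usual stand-in, methyl glucoside, may give no detectable conjugates. Digest the remaining pellets only if the trial reveals something.

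Before the eighty arrive, compare old and new preparations on three batches, and freeze aliquots of pooled extract to inject every ten samples as a drift check.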